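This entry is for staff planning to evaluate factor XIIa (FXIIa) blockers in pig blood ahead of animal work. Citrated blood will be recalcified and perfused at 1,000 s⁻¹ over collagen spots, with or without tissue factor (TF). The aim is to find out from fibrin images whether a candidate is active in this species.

1. Include collagen/TF as a test surface. In flowing human blood, corn trypsin inhibitor (CTI) blocks FXIIa and removes more fibrin there than on collagen, which scarcely clots.
2. Check locally, because labs' findings differ and pigs may too. Collect from about three animals with and without 40 µg/mL CTI, confirming that it inhibits pig FXIIa.
3. Compare absolute fibrin losses on both spots against duplicate variation, since percentages exaggerate near-background changes.
4. Unless this contradicts the human pattern, assess candidates primarily on collagen/TF instead of treating it as FXIIa-independent.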